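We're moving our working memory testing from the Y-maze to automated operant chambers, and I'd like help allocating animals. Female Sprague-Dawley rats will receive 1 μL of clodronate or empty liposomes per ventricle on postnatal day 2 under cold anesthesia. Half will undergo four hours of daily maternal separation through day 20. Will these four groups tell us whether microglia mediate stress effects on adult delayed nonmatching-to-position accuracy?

Budget for eight groups by adding saline injection and no injection to both rearing conditions. None of your current animals experiences separation without liposomes, and changing the apparatus doesn't alter that.

With your protocol, empty liposomes decrease the percentage of unbranched frontal microglia by the next day. Females treated this way show a Y-maze deficit after separation, while those injected on day 10 do not. Liposome uptake may be combining with stress, but cooling could be responsible instead, or the behavioral age difference could be a fluke. Simply delaying treatment brings its own trouble, because clodronate on day 10 reduces spontaneous alternation in adult females.

Within each treatment, subtract the accuracy of separated rats from that of normally reared rats. Size the cohort to compare those differences directly. If the empty-liposome deficit clearly exceeds the saline deficit, adopt a depletion method without liposomes. If they are alike, look to the uninjected pair to test the procedure. Make any claim about separation alone conditional on a deficit in that pair.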